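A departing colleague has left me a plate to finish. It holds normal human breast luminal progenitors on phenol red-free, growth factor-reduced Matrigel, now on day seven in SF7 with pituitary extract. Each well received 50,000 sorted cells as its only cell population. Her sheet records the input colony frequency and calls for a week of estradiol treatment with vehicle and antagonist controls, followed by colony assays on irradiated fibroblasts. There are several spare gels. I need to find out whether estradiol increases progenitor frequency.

The fibroblasts on her sheet make me pause. When they are present in the gels, they can nearly double progenitor frequency without any hormone, leaving estradiol little to add. But these wells received only sorted cells, at a density where progenitors should persist. Fibroblasts enter after treatment, equally for every arm. They cannot have raised the baseline in the gels, so I will follow her plan.

1. Today I will switch to phenol red-free SF7 without pituitary extract.
2. I will assign wells to ethanol, 10 nM estradiol, estradiol plus 500 nM fulvestrant, or fulvestrant alone, matching solvent throughout.
3. I will treat for seven days and feed every two to three days, which is a sensible though untested schedule.
4. Meanwhile, spare gels will get 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or ethanol. I will read PGR, GREB1, H19 and ESR1 as a set, and may collect RNA on the seventh treatment day too. Estradiol usually turns up PGR, but a flat PGR and TFF1 result alone will not make me scrap the plate.
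5. At harvest I will dissociate the gels, record yield and viability, and plate equal epithelial numbers on identical feeder layers.
6. I will calculate frequency as colonies divided by epithelial cells plated, then compare estradiol directly with ethanol. For absolute expansion, I will multiply final frequency by cells recovered and divide by the product of input frequency and 50,000.

This system rests on little evidence and does not behave alike in every lab, so my controls must confirm it. Ethanol wells should finish close to her input value, and fulvestrant should erase any gain. If fulvestrant takes frequency below vehicle, I will look at viability and the antagonist-only wells before blaming residual estrogen in the Matrigel.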